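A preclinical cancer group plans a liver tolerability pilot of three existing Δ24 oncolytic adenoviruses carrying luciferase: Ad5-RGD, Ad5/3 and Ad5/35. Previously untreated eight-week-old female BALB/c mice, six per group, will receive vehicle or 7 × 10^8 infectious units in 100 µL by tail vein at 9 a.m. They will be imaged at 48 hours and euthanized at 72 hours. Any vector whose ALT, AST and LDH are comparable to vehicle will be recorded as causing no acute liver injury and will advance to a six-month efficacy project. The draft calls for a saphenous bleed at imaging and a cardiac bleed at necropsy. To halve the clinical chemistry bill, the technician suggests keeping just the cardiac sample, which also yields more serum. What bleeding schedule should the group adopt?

Let's start with what we would lose by dropping the 48-hour bleed. Injury driven by viral gene expression in hepatocytes generally builds over days, so the 72-hour sample should catch it, and cardiac blood gives us plenty of serum. Between those two times, the technician has a fair case.

But we intend to record no acute liver injury, and that includes the first day. Intravenous adenovirus reaches the liver within minutes and can cause Kupffer cell death and inflammation within hours. Is our dose too small for that? These responses depend on particles, and assuming 10 to 100 particles per infectious unit, we are giving 7 × 10^9 to 7 × 10^10. That reaches the range where early injury is credible, though laboratories report mixed results on an early enzyme rise, and both the ratio and the response may differ among the three vectors.

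Would an early rise still be visible? Suppose an enzyme reaches ten times baseline at six hours and clears with an assumed half-life of 12 hours. We would see about 1.8 times baseline at 48 hours and 1.2 at 72, the latter easily lost among six mice. To remain even twice baseline at 72 hours, it would need a half-life of about 21 hours. ALT might manage that, but AST and LDH generally clear faster. Continued leakage would prolong the signal, but we cannot count on it. Both proposed schedules therefore risk passing a vector that caused a substantial, brief injury.

Moving the first bleed costs no more than the draft, and little compared with six months spent on a misjudged vector. Assuming 20 g mice, 100 µL is about 7% of blood volume, which is acceptable.

We should keep two bleeds in every group, moving the saphenous sample to about six hours, at 3 p.m. on dosing day, and retaining the cardiac sample at 72 hours. We can be fairly confident this is the better schedule, although an early rise remains only a risk. We should flag haemolysed samples, since haemolysis alone raises AST and LDH.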